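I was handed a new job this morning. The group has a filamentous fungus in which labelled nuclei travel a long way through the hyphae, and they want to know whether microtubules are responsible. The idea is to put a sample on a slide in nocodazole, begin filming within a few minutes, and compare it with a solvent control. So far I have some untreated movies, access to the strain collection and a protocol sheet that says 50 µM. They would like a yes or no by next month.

A movie of drug-treated cells tests microtubule dependence only if the microtubules have gone by the time it is taken. The figure on my sheet is the budding yeast dose. Podospora needs around 350 µM for an immediate effect and keeps bundles at half that, so I could watch nuclei riding on leftover bundles and wrongly answer no.

My first task, then, is a dose series reaching the hundreds of micromolar. I'll make the stock 33 mM (10 mg/mL) in DMSO, so that the top dose is 10.5 µL per mL and only about 1.1% solvent. I'll dilute it fresh, watch for crystals and give the controls equal DMSO. With a fluorescent tubulin strain, I'll go from 30 to 350 µM in rough doublings, using the real cell type, mount and delay, and pick the lowest dose that leaves no bundles.

After that I can film nuclei and tubulin together, score whole movies, and try a washout if movement stops. I shouldn't assume 350 µM is right for us. It has little evidence behind it and other labs' experience is mixed, so I need to see for myself.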